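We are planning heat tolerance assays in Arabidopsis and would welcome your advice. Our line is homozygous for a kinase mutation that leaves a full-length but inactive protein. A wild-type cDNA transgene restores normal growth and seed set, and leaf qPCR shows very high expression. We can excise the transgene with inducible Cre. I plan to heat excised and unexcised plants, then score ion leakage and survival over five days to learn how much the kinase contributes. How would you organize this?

Cross in a native wild-type allele, and use heterozygous transgene carriers without excision as your reference. Grow them beside homozygous siblings, testing both with and without excision.

Your unexcised homozygotes could still be partial mutants. Plentiful transcript may supply little active kinase, the inactive form may compete with it, and heat can demand more signaling than growth does. If both of your original groups collapse, an important kinase will look dispensable.

Measure total kinase protein in leaves relative to plants without the transgene. For that ratio R, (R − 1)/R estimates the active share in homozygotes, provided mutant protein abundance is unchanged. A ratio of 1.2 would mean about a sixth, against a heterozygote's nominal half. Take that as a warning, since no cutoff is established.

Pilot all four groups through the five days to catch delayed injury, comparing substrate phosphorylation, leakage, and survival. Harvest before the most sensitive plants deteriorate, or pilot milder heat for later samples.

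This caution comes from limited mouse evidence. If your rescued plants match the heterozygotes on all three measures, they are acceptable controls.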